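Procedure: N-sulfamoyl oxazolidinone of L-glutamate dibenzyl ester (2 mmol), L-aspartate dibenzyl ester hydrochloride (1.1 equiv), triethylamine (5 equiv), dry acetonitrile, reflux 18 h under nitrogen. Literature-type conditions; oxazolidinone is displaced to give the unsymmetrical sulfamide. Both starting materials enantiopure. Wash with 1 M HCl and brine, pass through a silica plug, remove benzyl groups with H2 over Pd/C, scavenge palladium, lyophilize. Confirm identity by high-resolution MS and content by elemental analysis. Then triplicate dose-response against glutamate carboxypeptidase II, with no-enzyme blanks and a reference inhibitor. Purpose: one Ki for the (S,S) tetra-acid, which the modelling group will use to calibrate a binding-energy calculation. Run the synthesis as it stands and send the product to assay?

The displacement should form the sulfamide, since five equivalents of triethylamine are ample to free the aspartate amine. The acid wash removes excess amine, hydrogenolysis should leave the sulfamide intact, and scavenging addresses palladium interference with this zinc enzyme. Elemental analysis allows correction for water and salts in the weighed solid.

What needs more thought is the transfer of these conditions to amino acid esters. Prolonged heating with base is harmless for simple amines with no labile stereocentre. Here, each stereocentre carries a hydrogen between an ester and a nitrogen that is, or becomes, sulfonylated. The displacement is also expected to pass through a strongly electron-withdrawing N-sulfonylamine intermediate, which could further acidify the glutamate position. Eighteen hours at about 82 °C with roughly four equivalents of spare base therefore presents a real risk of epimerization at either centre. Its extent is unknown, and enantiopure starting materials do not settle it.

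Would anything downstream catch it? A silica plug is unlikely to separate such similar diastereomers and cannot separate enantiomers. All four stereoisomers have the same exact mass and elemental composition. The triplicates, blanks and reference inhibitor validate the assay, but a mixture could still give a smooth, reproducible curve.

The consequence matters because the enzyme's glutamate pocket is stereoselective. If half the sample were inactive isomers, the apparent Ki would be twofold too high, an error of about 0.4 kcal/mol. If another isomer bound more tightly, the error could be larger and in the opposite direction. Either way, the modellers would be calibrating one defined structure against a number that does not belong to it.

I would not send the product to assay on the present characterization. Run the coupling, but hold the protected sulfamide for chiral HPLC, using a method shown to resolve the stereoisomers with deliberately prepared D/L reference material. If it is mixed, isolate the (S,S) isomer preparatively before hydrogenolysis, and measure the Ki only on material of confirmed stereochemical purity.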